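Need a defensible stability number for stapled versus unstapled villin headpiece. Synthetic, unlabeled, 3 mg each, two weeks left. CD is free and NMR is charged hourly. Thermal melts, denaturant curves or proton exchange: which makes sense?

I'd use guanidinium chloride curves by CD for the number, with thermal melts as a cross-check. Villin headpiece is small and melts broadly, around 70 °C for HP35, so the stapled version may never reach an unfolded baseline on heating alone. Urea may be too weak for the same reason.

- Spend the first two days on melts at 222 nm, from 5 to 95 °C at 1 °C per minute, using about 40 µM peptide in a 1 mm cell. Rescan after cooling to check reversibility. Keep one buffer throughout, such as 20 mM phosphate at pH 7.
- Next, run about 25 points from 0 to 7.5 M guanidinium at 25 °C, reading denaturant concentrations by refractive index. At 25 µM and 250 µL per point, each curve costs about 0.65 mg of HP35. Titrating 4 µM peptide in a stirred 1 cm cell uses less, provided the titrant contains the same peptide concentration.
- Collect three independent curves per peptide and fit them to a two-state model with sloping baselines. Keep the last few days for repeats.

Report both midpoints and m-values, with errors from the replicates. If the m-values agree, calculate ΔΔG as their mean times the midpoint shift, which avoids the long extrapolation to water. A staple can leave helix in the unfolded state and lower the m-value, so if they differ, quote ΔΔG at a stated concentration between the midpoints.

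CD counts every helix, so if the staple anchors one that frays independently of the core, even a clean two-state fit may overstate the global gain. In that case, call your ΔΔG apparent.

If the stapled peptide won't finish unfolding, repeat both at a higher temperature, or fit melts at several guanidinium concentrations globally. Run its first curve early so you know which you need.

I'd pay for proton exchange only if that also fails, or if you need the slowest amides to confirm that an apparent gain reaches the core. Unlabeled peptide is workable at this size, but the unstapled form's amides may exchange too quickly for hand mixing, leaving you with half a comparison.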